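A mouse geneticist would naturally assume that a brown fat deletion tool is confined to brown fat if the other likely organs test negative. But the Ucp1-CreERT2 line also acts in a few cells of the brain's choroid plexus. Finding such sites takes a broad fluorescent reporter survey, because routine dissections skip them.

What I take from this reading is that a list of marked cells is only as complete as the search behind it. Anything omitted may have its behaviour assigned to something on the list.

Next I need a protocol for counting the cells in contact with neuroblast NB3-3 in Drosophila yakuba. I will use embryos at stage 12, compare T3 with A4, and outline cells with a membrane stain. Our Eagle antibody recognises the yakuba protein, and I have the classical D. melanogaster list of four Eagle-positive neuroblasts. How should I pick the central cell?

Eagle is my deletion tool, and the four names are my list of likely organs. If I look only for those four, I could centre the analysis on an unlisted cell and describe the wrong neighbourhood. Unlike the mouse exception, this one could be right beside my target, so dissection won't separate them.

Even in melanogaster the list is short. At stage 12 it fits the abdomen, but thoracic hemisegments have five. The extra cell, provisionally NB3-4, is Msh-positive and occupies the supposed NB3-3 position. For yakuba this is only a suspicion, so I will first survey all Eagle-positive cells with validated Deadpan, Engrailed and Msh stains. If the arrangement holds, T3 should show three Engrailed-negative neuroblasts among them, and A4 two. I will then centre on the Msh-negative one, lateral to the extra cell in T3.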